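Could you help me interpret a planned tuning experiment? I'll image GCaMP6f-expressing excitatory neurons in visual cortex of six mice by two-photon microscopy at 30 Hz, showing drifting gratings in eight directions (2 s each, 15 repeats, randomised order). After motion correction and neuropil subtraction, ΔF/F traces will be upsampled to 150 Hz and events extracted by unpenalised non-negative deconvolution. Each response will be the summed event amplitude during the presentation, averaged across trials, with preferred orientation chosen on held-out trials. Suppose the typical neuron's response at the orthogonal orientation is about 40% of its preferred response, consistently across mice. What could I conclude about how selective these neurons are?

Unpenalised non-negative deconvolution fits some noise as small events, and because none can be negative, they accumulate instead of averaging away. Your sums therefore contain a positive floor from noise and spontaneous firing at every orientation. Upsampling adds no information to remove it, and held-out trials only prevent bias from choosing the preferred orientation. All six mice would share this floor, so consistency won't exclude it.

That could substantially change your interpretation. A ratio of 40% gives a selectivity index, (preferred − orthogonal)/(preferred + orthogonal), of about 0.43. If the floor were 30% of the preferred response, the evoked ratio would be 10/70, or 14%, giving an index of 0.75. A floor of 40% would mean no orthogonal response at all.

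You could conclude that the neurons are orientation selective, but you couldn't yet call them broadly tuned. Interleave 2 s grey-screen trials, process them identically, and subtract each neuron's mean blank response before calculating selectivity. Orthogonal activity remaining above blank would then support a real untuned component.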